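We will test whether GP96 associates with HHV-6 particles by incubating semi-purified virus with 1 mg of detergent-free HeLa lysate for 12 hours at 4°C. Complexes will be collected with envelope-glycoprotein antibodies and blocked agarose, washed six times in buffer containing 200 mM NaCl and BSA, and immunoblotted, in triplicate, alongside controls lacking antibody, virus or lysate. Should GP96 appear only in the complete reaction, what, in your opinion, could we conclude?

Antibodies against envelope glycoproteins capture virus particles on the agarose, together with whatever remains bound to them through the washes. Leaving out detergent keeps the envelope intact, so host proteins encounter the particle surface in something close to its native state. The immunoblot then shows whether GP96 has been carried down with the captured virus.

The main concern is that GP96 is an abundant chaperone, and 12 hours with 1 mg of lysate gives it ample opportunity to stick to beads or antibody, or to settle out in aggregates and membrane fragments. For that to explain the band, however, GP96 would have to be recovered without capture of the virus. The reaction lacking virus contains the same lysate, antibody and beads for the same time, so it would reveal such carry-over, as well as any antibody cross-reaction. The reaction lacking antibody would reveal virus and GP96 simply sticking to the agarose or pelleting together. With both blank, and with blocked beads and six washes in 200 mM NaCl, ordinary background is not a convincing explanation.

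The reaction lacking lysate addresses the origin of the protein. Semi-purified virus can bring host proteins from the cells in which it was grown, but a blank lane shows that the preparation does not supply detectable GP96 by itself. The band therefore depends on the HeLa lysate.

If the pattern holds in all three replicates, we can conclude that GP96 from the lysate associates with the immunocaptured HHV-6 material in vitro, stably enough to survive washing. The association could be direct or bridged by another lysate component, and a role in attachment or entry would be a separate question. For the question actually posed, the design is sound and the result is good evidence that GP96 associates with HHV-6 particles.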